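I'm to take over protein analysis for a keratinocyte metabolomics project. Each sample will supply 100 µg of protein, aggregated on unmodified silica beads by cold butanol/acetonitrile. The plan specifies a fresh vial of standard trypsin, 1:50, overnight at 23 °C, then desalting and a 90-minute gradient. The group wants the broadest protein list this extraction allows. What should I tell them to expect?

The obvious worry is too little material, but 100 µg is far more than an injection needs.

What catches my attention is that nothing dissolves the sample before the reagent goes in. With compact solids, the outside can react to completion while the core contributes nothing, and the products give little hint of what stayed behind. Coarse cellulose does this in acid, probably because penetration is slow: some remains undissolved and glucose is underestimated, yet the recovered sugars can still be normalised to a neat 100%.

My aggregates are probably like those grains, with trypsin as the acid. I should expect well-cut peptides, but a protein list a fifth to a quarter shorter than it could be. The group might take those gaps for proteins that keratinocytes lack.

I mustn't use missed cleavages to approve the method, since they ignore protein still on the beads and can favour the poorest list. I'll propose heat-stable rapid trypsin: 10 µg in 100 µL of rapid buffer, with 5 mM TCEP and 20 mM chloroacetamide, shaken at 1,000 rpm and 60 °C for 40 minutes. The supporting evidence covers only one cell line, so I'll first run four replicates each way and compare identifications, coverage and reproducibility.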